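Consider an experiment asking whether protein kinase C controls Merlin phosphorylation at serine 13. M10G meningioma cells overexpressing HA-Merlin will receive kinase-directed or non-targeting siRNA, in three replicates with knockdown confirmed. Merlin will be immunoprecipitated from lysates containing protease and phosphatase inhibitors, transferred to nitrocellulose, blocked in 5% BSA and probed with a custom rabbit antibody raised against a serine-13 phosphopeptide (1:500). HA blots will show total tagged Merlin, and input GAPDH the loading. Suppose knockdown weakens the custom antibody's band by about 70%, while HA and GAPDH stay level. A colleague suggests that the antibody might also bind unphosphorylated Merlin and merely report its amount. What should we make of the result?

I can see why the colleague asks, since serum raised against a phosphopeptide can contain antibodies to the unmodified sequence. But if this band merely reported Merlin abundance, a 70% fall would require about 70% less Merlin, and HA stays level. With HA read from the same immunoprecipitates at an unsaturated exposure, that explanation fails. Some binding to unphosphorylated Merlin would add a constant background, making the true fall larger than it appears.

Next I consider what the handling could contribute. Phosphatase inhibitors preserve the modification in both arms, BSA avoids the phosphoproteins in milk, and the non-targeting siRNA accounts for transfection stress. The precipitating antibody can contribute a heavy-chain band, but that runs near 50 kDa, below Merlin at about 70, and should be equal across lanes. None of these plausibly produces a selective 70% loss.

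I would read the result as good evidence that protein kinase C promotes serine-13 phosphorylation of tagged Merlin in these cells, with knockdown substantially reducing phosphorylation per Merlin molecule. An S13A mutant or phosphatase treatment would formally confirm the antibody's specificity, but the suggestion that it only reports amount is already answered. Whether the kinase acts directly on Merlin remains a separate question.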